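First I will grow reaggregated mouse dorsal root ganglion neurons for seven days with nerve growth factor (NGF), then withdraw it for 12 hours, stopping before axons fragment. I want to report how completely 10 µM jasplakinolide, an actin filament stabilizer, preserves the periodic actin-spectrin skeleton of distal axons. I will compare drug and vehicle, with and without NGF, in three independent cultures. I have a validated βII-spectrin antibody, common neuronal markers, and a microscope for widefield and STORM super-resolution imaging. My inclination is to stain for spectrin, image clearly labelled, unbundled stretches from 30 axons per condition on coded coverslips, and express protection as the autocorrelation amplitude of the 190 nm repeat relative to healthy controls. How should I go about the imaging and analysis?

Your spectrin stain would be both choosing the axons and scoring them. NGF withdrawal can dismantle the membrane skeleton before axons fragment, so an intact axon may have lost much of its spectrin by 12 hours. If you pick clearly labelled stretches, you risk passing over the most damaged ones. Suppose half the drug-treated axons lost their spectrin while the rest kept normal rings. You would image the second half and report nearly complete protection. Coding the coverslips would not help, because the same preference operates blind.

The autocorrelation could compound this. Once normalized, its amplitude describes how regularly the remaining spectrin is arranged, and says little about how much remains. A depleted lattice can still repeat at 190 nm, while very sparse labelling can score poorly through sampling noise alone. You therefore need abundance alongside regularity, and widefield intensity is safer for that than STORM counts, which depend on blinking.

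Jasplakinolide also competes with phalloidin for actin filaments, but that cannot distort a spectrin antibody readout. It may alter the skeleton in healthy axons too, which your drug-treated group with NGF will reveal. Restricting yourself to unbundled stretches is reasonable, since overlapping lattices blur the repeat.

I am fairly sure that selecting on spectrin is the main risk, and that it would tend to overstate protection, though I cannot say by how much. Co-stain for βIII-tubulin and choose continuous, unbundled distal stretches in that channel alone, by a fixed sampling rule that accepts faint axons, then take STORM images of every one regardless of its spectrin signal. Also record background-subtracted widefield spectrin intensity at fixed settings before STORM bleaches it, keeping stretches with no detectable spectrin in the results as having lost their lattice. Average the 30 axons within each condition and culture, treat the three cultures as your replicates, and compare all four groups. Call protection complete only if both spectrin amount and periodicity stay close to healthy levels.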